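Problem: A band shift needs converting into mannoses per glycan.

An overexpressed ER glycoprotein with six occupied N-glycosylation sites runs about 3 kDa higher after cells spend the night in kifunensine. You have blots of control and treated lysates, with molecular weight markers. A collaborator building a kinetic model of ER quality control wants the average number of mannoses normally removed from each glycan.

Solution: Establish how much of the shift is glycan before dividing by 162 Da per mannose.

Digest denatured portions of both lysates to completion with PNGase F. Load them next to each other, on the same gel as undigested portions. Measure the treated-minus-control gap in daltons for each pair, then calculate:

Mannoses per glycan ≈ (undigested gap − digested gap) / (162 × 6).

If no gap remains, the answer is about three. If 2 kDa remains, it is about one. Pass on either as a rough estimate, because gels give only apparent masses.

Explanation: Lengthy inhibition may change which form of the polypeptide accumulates. Treated EDEM1, for example, can lag behind its control even without N-glycans. One unconfirmed explanation is further delay in its already slow signal cleavage, which would leave 2–4 kDa attached. Direct division would count that peptide as sugar and still return a believable number.

Limits: This behavior is known from overexpressed EDEM1 under long, high-dose treatment and may not apply to your protein. A residual gap shows another contribution without identifying it.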